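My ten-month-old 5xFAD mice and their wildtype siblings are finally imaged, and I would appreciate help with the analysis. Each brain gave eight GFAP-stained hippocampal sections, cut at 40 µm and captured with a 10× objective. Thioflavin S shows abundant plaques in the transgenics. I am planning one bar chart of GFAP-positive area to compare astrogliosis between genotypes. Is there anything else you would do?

Plot both total and clustered GFAP coverage, subregion by subregion. Astrocytes away from plaques can lose enough staining to pull a hippocampus-wide bar below wildtype, even when those beside plaques react strongly.

Threshold everything identically and measure the stained area. Then discard objects smaller than 1400 µm² from that mask and measure again, having piloted the cutoff to preserve clusters while excluding most individual cells. Pool each animal's sections and express both areas as percentages of the region's area.

Only some labs see the measures move oppositely, so verify your result with overlays and slightly different settings.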